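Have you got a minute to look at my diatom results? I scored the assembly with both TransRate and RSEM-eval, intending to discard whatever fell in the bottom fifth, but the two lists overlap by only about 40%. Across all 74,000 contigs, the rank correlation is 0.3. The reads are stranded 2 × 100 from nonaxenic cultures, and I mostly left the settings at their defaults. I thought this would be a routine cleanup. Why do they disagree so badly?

They measure different things, so this needn't mean either run failed. TransRate asks whether reads align cleanly and consistently along a contig. RSEM-eval's impact score asks whether the contig explains enough reads to justify its inclusion, so it strongly reflects expression and redundancy. Your 40% overlap is twice chance.

I'd check three things, in this order:

- Plot both scores against length and TPM, and inspect TransRate's component scores. If the disputed contigs are mostly scarce, short or redundant, the scoring definitions explain it. Even accurate contigs can lose their reads to a longer one and score bottom, so compare the correlation with and without those at TransRate's minimum or with impact scores at or below zero.
- Check strandedness, because RSEM-eval assumes unstranded reads by default and can credit antisense artefacts. Confirm orientation with Salmon's automatic detection, then rerun with the matching setting, your measured fragment length and transcript length parameters from a related diatom.
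- Classify contigs with DIAMOND against a database containing diatoms and bacteria, then recalculate the correlation for diatom contigs alone. Well assembled bacterial sequence can pass either score.

I wouldn't discard a fixed fifth, since that sacrifices real, weakly expressed genes. Remove clear contaminants, keeping ambiguous hits because diatoms have bacterially derived genes. Then drop contigs that have a negative impact score, fail TransRate's optimised cutoff and lack a protein hit. Compare stramenopile BUSCO completeness and read mapping before and after, and relax the filter if either drops appreciably.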